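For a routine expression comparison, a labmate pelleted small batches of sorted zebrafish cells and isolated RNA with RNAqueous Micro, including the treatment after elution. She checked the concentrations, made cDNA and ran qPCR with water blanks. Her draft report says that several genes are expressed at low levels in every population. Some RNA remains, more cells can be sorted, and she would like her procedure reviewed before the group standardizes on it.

Accepted as it stands, the report could mistake genomic DNA for low-level expression. Water blanks cannot reveal DNA carried in a sample, and the DNase bundled with this kit does not guarantee its removal. Even digesting twice can leave some behind. By contrast, the gDNA Eliminator column in RNeasy Plus Micro generally reduces DNA to traces unaided when samples are small, with comparable RNA yield. I recommend it as the group's default, although RNAqueous may preserve slightly more intact mRNA.

First, she should change the collection. Cells should go directly into lysis buffer, up to a maximum equal to the buffer volume divided by the measured volume per sorted cell. Larger collections need more buffer.

Second, she should pilot the removal at her real input, making around five extracts with the removal step and five without. Half of each eluate should receive a heat-labile double-strand-specific DNase, such as Heat&Run, which avoids cleanup losses.

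Third, she should test these and her remaining RNA by qPCR without reverse transcriptase, using 2 ng per reaction and keeping the water blanks. She needs two targets: a reference gene whose primers amplify genomic DNA, and a multicopy repeat. The repeat is abundant enough to expose contamination that the gene overlooks. The proportion surviving a treatment is roughly 2^(Cq untreated − Cq treated), calculated separately for each target.

Fourth, she should read the two together. Weak amplification of the repeat alone makes further digestion optional. Amplification of the gene calls for digestion and another test. If she keeps RNAqueous, she should plan on that digest and still verify it.

Finally, she should assess yield and integrity by high-sensitivity capillary electrophoresis, seeking a score of at least 8. Since this chiefly reflects ribosomal RNA, she should also compare a transcript's ends in oligo-dT-primed cDNA. The 5′ Cq should trail the 3′ Cq by no more than about one cycle, though assays vary.

The kit ranking is only thinly supported, and more material may overload the column. Any new tissue or input deserves a fresh pilot.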